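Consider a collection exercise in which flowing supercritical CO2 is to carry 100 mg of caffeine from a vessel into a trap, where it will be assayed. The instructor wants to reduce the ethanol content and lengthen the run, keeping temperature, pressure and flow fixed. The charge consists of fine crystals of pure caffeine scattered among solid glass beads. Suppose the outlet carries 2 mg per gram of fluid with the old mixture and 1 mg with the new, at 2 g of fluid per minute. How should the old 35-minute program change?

Double the program to 70 minutes and use the leaner mixture. The factor follows from a mass balance.

First, identify what can be recovered. In ground plant tissue, less modifier or a lower temperature can lower the level at which yield plateaus, possibly because the matrix limits release or because diffusion out of it is very slow. Results on such samples differ between labs, which is why one checks the weaker condition's own cumulative curve for them. Here the caffeine lies among nonporous beads. There is no tissue to retain it and no particle interior for it to diffuse through, so neither explanation applies. The available mass, M, is 100 mg with either mixture.

Second, write down the removal rate. Fluid passes at a mass flow F and leaves with a caffeine loading c, so caffeine reaches the trap at F × c. The old mixture carries 2 × 2 = 4 mg per minute, and the new one carries 2 × 1 = 2 mg per minute.

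Third, add up that delivery over time. While the loading holds steady, the collected mass is m(t) = F × c × t. The line bends as the last crystals dissolve and ends at M. Changing the ethanol changes its slope, but both lines finish at the same height.

Fourth, solve for the nominal clearing time, t = M/(F × c). This gives 100/4 = 25 minutes with the old mixture and 100/2 = 50 minutes with the new.

Fifth, carry over the existing allowance for dissolving the last crystals and sweeping the tubing. The old program lasts 35/25 = 1.4 times its nominal time, so the new one lasts 1.4 × 50 = 70 minutes.

Finally, calculate the fluid needed, which is 70 minutes at 2 g per minute. Allow 140 g per run and set the timer to 70 minutes.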